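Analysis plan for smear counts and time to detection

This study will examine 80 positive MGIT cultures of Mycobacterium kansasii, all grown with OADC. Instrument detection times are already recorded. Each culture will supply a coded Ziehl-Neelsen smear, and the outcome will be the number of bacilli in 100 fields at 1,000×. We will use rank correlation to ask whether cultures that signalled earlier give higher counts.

Albumin anchors broth smears poorly after heating alone, but holds them well after subsequent UV-C exposure. Counts from heat-only slides would therefore partly measure wash-off. We will air-dry 40 µL over a 1 cm circle, heat at 65°C for 2 hours, and irradiate the exposed smear for 10 minutes at 3.5 mW/cm² before staining. A preliminary triplicate time series with shielded controls will check retention and staining, with sparse cultures validated separately. Only uniformly irradiated slides will enter the correlation. Every batch will include uninoculated medium and be handled as infectious.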